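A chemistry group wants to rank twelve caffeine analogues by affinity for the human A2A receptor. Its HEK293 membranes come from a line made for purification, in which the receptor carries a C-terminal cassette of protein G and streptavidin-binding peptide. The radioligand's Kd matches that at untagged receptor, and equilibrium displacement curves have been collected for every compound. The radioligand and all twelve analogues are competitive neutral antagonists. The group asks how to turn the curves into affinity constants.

Begin with what produces each kind of signal. A cAMP response requires agonist binding followed by Gs activation. This cassette on the long A2A tail appears to hinder the second event, reducing potency about twentyfold while leaving antagonist affinity intact. Work on agonist responses therefore calls for the N-terminal fusion, which signals normally.

Here every ligand is a neutral antagonist, and the counts report occupancy alone. Coupling does not enter the calculation, so the existing membranes and the standard analysis are appropriate.

Let R be free receptor, L free radioligand and I free competitor. At equilibrium, the concentrations of the two complexes are R × L/Kd and R × I/Ki. Dividing the radioligand complex by total receptor gives specific binding:

B = Bmax × (L/Kd)/(1 + L/Kd + I/Ki).

Without competitor, the denominator is 1 + L/Kd. Binding halves when that denominator doubles, which happens when I/Ki equals 1 + L/Kd. That competitor concentration is the IC50, so:

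Ki = IC50/(1 + L/Kd).

Apply this result as follows.

1. Subtract nonspecific binding from each measurement, since the equation describes receptor sites only.
2. Confirm that less than about a tenth of the added radioligand is bound, so that its added concentration approximates L.
3. Fit each curve to a one-site competition model to obtain its IC50.
4. Convert to Ki with the Kd measured in these membranes under the same conditions. If L equals Kd, for example, Ki is half the IC50.
5. Express Ki in molar units, take its negative logarithm and average across independent experiments. Rank the compounds by this pKi, with the highest value indicating the tightest binding, and report confidence intervals.

The group can complete the ranking from the data already collected, without making a new construct.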